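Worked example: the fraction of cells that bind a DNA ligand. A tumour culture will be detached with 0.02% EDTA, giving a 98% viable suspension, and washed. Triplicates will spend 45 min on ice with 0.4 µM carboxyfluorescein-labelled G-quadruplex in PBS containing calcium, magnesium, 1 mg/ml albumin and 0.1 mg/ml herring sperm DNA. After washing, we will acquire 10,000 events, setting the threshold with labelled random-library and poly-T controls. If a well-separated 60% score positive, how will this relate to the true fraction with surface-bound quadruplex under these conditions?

Suppose our 60% proved wrong although both controls looked clean. Working backwards, we might suspect leaky cells taking up labelled DNA. But we start with only 2% dead cells, and 45 minutes on ice in buffered albumin is unlikely to kill half the suspension. Such cells should also take up the random library and poly-T, so our controls would light up. Death plausibly contributes a few percentage points, which a viability dye would remove.

What could those controls miss? Quadruplex-specific internalisation would look like surface binding, but ice largely stops endocytosis, and selective uptake would ordinarily require surface binding first.

They would also miss ligand lost during washing, which could leave true binders below threshold. That matters most when a dim population merges with the negatives. Here the positives are well separated, so modest signal loss would move their peak without changing their count much. We would need a separate, rapidly dissociating population, and nothing points to one.

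We should therefore take about 60% as a good estimate of the fraction carrying wash-resistant, surface-bound quadruplex under these conditions, probably within a few percentage points. Counting 10,000 events contributes a standard error of only about half a point.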